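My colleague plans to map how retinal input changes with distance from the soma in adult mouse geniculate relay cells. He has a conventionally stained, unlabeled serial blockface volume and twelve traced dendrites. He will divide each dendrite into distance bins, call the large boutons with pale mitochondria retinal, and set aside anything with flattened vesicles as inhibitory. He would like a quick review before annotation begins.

Blockface images come from repeatedly scanning and shaving a metal-stained block, so they record a terminal's structure without marking its source. In this nucleus, interneuron dendritic terminals (F2 boutons) overlap retinal boutons in volume, and some have pale mitochondria. Flattened vesicles may be unresolvable, so his safeguard could miss them and distort the curve, especially along stretches with triads.

I recommend keeping pallor as the first pass and abandoning the size requirement. The essential addition is to page through each pale or borderline bouton and assign it to F2 if it both gives and receives synapses. A contact qualifies only when parallel membranes and vesicles docked on the sender's side persist for at least two adjacent sections. Adhesion junctions do not count, and boundary-cut boutons showing no input remain unresolved.

Because laboratories report different results, he should score one set of intact boutons on triad-bearing dendrites by pallor, then let me independently reclassify those receiving synapses so we can compare retinal fractions. With these changes, he should proceed and plot putatively retinal input against distance.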